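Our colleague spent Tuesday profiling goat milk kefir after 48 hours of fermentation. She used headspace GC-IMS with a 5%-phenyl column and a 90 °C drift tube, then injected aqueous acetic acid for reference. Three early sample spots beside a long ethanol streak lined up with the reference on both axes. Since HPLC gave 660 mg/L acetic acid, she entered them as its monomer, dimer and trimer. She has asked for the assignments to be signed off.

These assignments need more support. The ethanol suggests active yeast, so ethyl acetate may well accompany the diacetyl made by the culture. The ester can occupy two of the acid's positions and diacetyl the third, while the acid itself can stay invisible at roughly 700 mg/L. Her table could thus overstate one compound and omit two. Findings vary between laboratories, and some instruments resolve all three, so she must test her own.

She should first record separate standards of the acid, ethyl acetate, diacetyl and ethanol. The last maps the tails near 1.05 and 1.14 times the reactant ion drift time, which can last 100 seconds or longer.

The most valuable addition is a control, such as a goat milk ferment with little yeast and an assayed acid content of at least 660 mg/L. Spiking her kefir at matched pH would also serve. If the spots fail to appear in the control or grow with the spike, acetic acid probably does not explain them. She should then provisionally reassign only those matching her ester or diacetyl standards, flag the overlaps, and quote the acid from HPLC.

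Any GC-MS cross-check should include m/z 43 and 45. Starting above 47 to exclude ethanol sacrifices the best ions for both acid and ester, although diacetyl remains easier to verify.

If the standards overlap and the drift tube is rated for it, she should measure 50 ppm acid plus 0.1 ppm diacetyl from 60 to 140 °C. Diacetyl drifts relatively earlier with heating and can leave one acid peak only to meet another, so the full range matters, as does any mixed dimer. Heat adds noise and may not improve sensitivity, making the coolest clean setting best. That may be around 120 °C. A polar column is the other remedy.

Finally, she should rerun the standards at the working temperature and confirm separation in this ethanol-rich kefir, examining ethyl acetate separately.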